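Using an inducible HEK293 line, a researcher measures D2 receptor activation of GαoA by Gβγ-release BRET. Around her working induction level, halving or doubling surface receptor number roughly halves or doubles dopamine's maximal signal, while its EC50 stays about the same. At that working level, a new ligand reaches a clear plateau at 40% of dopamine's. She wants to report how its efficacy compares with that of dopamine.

The usual approach treats relative plateau height as relative efficacy, which fails when spare receptors let weak agonists saturate the sensor. In strongly amplified GαoA assays, nearly any D2 agonist can look full.

To see whether that applies, write the fractional response as τA/[τA + A + KA], where A is concentration, KA is the functional dissociation constant and τ is efficacy, which scales with receptor number. The plateau is then τ/(1 + τ), and the EC50 is KA/(1 + τ).

For large τ, doubling receptor number barely changes the plateau and halves the EC50. For small τ, doubling it doubles the plateau and hardly moves the EC50. Her dopamine curves follow the second pattern, so even dopamine has no appreciable reserve.

In this limit, each plateau is approximately τ, and the ratio of plateaus approximates the ratio of efficacies. She can report a partial agonist with about 40% of dopamine's efficacy under these conditions. Amplification is not consistent from one laboratory or line to another, so she should state the induction level and recheck dopamine's potency if she raises it substantially.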